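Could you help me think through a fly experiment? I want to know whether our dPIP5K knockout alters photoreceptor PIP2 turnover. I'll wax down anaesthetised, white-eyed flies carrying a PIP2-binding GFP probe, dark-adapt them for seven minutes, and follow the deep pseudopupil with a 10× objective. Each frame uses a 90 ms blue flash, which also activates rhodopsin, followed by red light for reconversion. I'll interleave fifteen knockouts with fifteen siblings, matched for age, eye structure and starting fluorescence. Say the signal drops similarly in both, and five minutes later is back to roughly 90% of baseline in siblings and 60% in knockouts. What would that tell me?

It would indicate that dPIP5K is needed for normal PIP2 replenishment after light, with no obvious effect on depletion. The probe leaves the rhabdomeres as PLC hydrolyses PIP2 and returns as the lipid is remade, so the recovery gap points to slower resynthesis, as expected after losing a PIP kinase.

Could the illumination itself produce this? Bleaching and rhodopsin conversion should affect both groups alike, given identical flashes and matched starting fluorescence, and white eyes have no screening pigment to migrate. The siblings' 90% recovery also leaves little room for lasting bleaching. The partial recovery in knockouts suggests that another kinase supplies some of the PIP2.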